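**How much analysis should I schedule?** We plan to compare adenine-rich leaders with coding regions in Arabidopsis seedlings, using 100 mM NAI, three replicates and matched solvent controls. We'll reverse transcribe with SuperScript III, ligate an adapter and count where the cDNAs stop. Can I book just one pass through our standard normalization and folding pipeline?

**Best answer:** You're comparing regions of different composition on one scale, which misleads when the assay under-reports a component that one region has in abundance. That can happen when TGIRT-III reads NAI adducts as mutations. Adenine can give the smallest increase, possibly because the enzyme converts its adducts inefficiently, so open adenine-rich leaders may look paired.

For that error to arise, though, adenine has to be faint in the readout you use. You are counting stops, where adenine responds strongly to NAI, so the concern doesn't carry over.

Book the single pass. Subtract the solvent background, normalize as usual, confirm that replicates agree, and fold with the adenine constraints included.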